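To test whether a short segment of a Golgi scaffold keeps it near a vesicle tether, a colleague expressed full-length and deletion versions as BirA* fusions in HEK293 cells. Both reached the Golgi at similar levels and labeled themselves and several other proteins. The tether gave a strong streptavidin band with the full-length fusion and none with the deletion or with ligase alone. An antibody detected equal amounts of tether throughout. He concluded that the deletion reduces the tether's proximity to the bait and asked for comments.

His reading is sound. A missing band misleads when the protein accepts biotin so poorly that it stays faint even beside an active ligase. In that situation, one moves the ligase onto the missing protein and looks for labeling in the opposite direction. Here the full-length fusion labels the same tether strongly, with the same enzyme and in the same cell type. The tether is plainly a good substrate, so he needs no additional bait to settle that point.

He can finish the comparison in the ordinary way.

1. Prepare independent cultures of both fusion lines and the ligase-only line, keeping the biotin concentration and labeling time identical. Load equal amounts of protein and use exposures that do not saturate.

2. Mark the bands in the ligase-only lane as background. These include the cell's naturally biotinylated carboxylases.

3. Confirm the identity of the tether band. Run each sample in a broad lane, cut the membrane into strips, probe them separately with streptavidin and the tether antibody, and realign them.

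4. Document that the deletion fusion works in each repeat. Its Golgi localization, comparable expression and continued labeling of other proteins argue against a failed enzyme or a shortage of biotin.

5. Compare the tether's streptavidin signal between the two fusions, after subtracting background and accounting for loading and bait expression. Show its antibody signal alongside, so readers can see that the protein is still present.

If the loss repeats, he can report that the segment is needed for detectable labeling of the tether, consistent with less tether lying near the tagged end of the scaffold. He should not turn the loss into a distance or a binding affinity. Nor does it prove that the segment binds the tether directly, since it could act through another protein or alter the scaffold's shape. His conclusion about proximity can stand as written.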